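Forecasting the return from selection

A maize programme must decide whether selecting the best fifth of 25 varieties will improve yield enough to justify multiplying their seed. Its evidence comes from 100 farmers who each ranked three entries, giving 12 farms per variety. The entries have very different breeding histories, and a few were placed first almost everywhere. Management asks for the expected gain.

Expected gain is approximately i × √H² × σg, where i is selection intensity, about 1.4 here, H² is heritability and σg is genetic standard deviation. An understated σg can therefore make worthwhile selection look unprofitable.

To obtain it in residual SD units, fit a Thurstonian model with error variance one, and express the uncertainty of its means as quasi-variances q. Analyse those means by REML with random variety effects and weights 1/q. Then H² = 1 − v/(2σg²), with v the average prediction error variance of variety differences.

The weak point is the weighting. Entries that seldom lose, or seldom win, have poorly bounded means and receive almost no weight, although they contribute most to the real spread. Once σg is about two or more, avoiding a shortfall may take over 100 farms per entry, against roughly 30 for smaller spreads.

These are simulation-based guides, so test the actual design by simulation, including σg above the fitted value. Also inspect q against the means. If it soars at the extremes, retain all entries, shortlist by order, and postpone the gain forecast until more farms contribute.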